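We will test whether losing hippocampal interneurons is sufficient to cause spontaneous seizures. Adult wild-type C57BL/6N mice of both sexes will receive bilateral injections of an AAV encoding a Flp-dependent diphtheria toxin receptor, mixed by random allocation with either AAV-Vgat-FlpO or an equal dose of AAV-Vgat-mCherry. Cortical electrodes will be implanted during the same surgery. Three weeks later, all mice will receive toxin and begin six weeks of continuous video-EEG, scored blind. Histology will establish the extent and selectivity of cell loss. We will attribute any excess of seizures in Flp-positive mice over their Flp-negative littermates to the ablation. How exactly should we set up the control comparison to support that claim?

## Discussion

The comparison must separate interneuron loss from everything else done to the animals. Surgery, electrodes, viral load and any receptor-independent effects of the toxin are shared between randomized groups. Cortical electrodes avoid chronic hippocampal injury, and wild-type mice remove the concern that a driver knock-in has already weakened inhibition.

Recombinase-independent receptor expression deserves thought, since very little receptor can make a cell vulnerable. However, both groups receive the same receptor vector and toxin, so leak alone should not create an excess in one group. The planned histology should reveal substantial loss in controls, as well as principal cell loss caused by imperfect promoter selectivity.

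The remaining difference is that only the experimental mice express FlpO and abundant receptor, which is the precursor of the growth factor HB-EGF. Expression alone seems unlikely to cause epilepsy, and the existing schedule allows a direct check, because the electrodes are in place while expression builds. Seizures that appear only after toxin would be hard to explain that way, so an additional cohort does not seem necessary.

The proposed control is therefore very likely adequate. Randomize within litter and sex to FlpO or mCherry, with the same capsid, receptor vector dose, total genomes, injection volume and toxin regimen. Start EEG during the last week before toxin to establish that both groups are quiet. Then compare the proportion of mice with seizures and seizure frequency over the same six weeks, treating the mouse as the unit and analyzing by assigned group. An excess arising after toxin, together with selective interneuron loss, can reasonably be attributed to the ablation.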